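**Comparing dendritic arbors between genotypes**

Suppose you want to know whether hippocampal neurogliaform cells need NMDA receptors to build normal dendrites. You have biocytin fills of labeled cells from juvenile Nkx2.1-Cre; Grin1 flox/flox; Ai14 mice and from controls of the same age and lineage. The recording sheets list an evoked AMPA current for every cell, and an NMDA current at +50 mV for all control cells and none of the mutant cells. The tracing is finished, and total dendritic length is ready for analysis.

Compare dendritic length by genotype, with cells nested within animals. Such grouping misleads when labeled cells retain the receptor. With Htr3A-Cre and this same allele, expect only about a quarter to lose all synaptic NMDA current and half to keep NMDA/AMPA ratios above 1, even at three weeks. That cross requires sorting cells by ratio and using the escapers as controls.

Here, the sheets already show loss in every mutant cell, which fits the nearly complete action of Nkx2.1-Cre. No escapers dilute the comparison, so treat the mutant cells as one group.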